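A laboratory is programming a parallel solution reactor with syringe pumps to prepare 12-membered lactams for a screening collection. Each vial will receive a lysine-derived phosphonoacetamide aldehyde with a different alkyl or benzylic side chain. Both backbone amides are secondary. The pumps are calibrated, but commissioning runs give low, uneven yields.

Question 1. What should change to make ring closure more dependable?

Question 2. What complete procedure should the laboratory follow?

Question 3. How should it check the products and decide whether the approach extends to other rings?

Answer 1. Yields in this closure depend strongly on which amide nitrogen carries a substituent. A temporary 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen can bring them to roughly four-fifths or better, so every precursor should carry it there. The central amide looks like a better hinge, but its nitrogen is bonded to the carbon next to the aldehyde. Dmb in that position can suppress cyclization entirely, probably because obstructed attack costs more than folding gains. Accurate pumping cannot compensate for the wrong precursor.

Answer 2. Prepare one shared building block by stirring Nα-Cbz-lysine, 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight. Collect the solid, then react it with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane. This order fixes Dmb on the correct nitrogen.

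Split the material and couple each amino alcohol with PyAOP and DIPEA, leaving the hydroxyl free. Give each product 90 minutes with Dess–Martin periodinane (1.2 equivalents) in dichloromethane, followed by thiosulfate and bicarbonate washes.

Charge the vials with Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2 equivalents) and triethylamine (4 equivalents) in THF. Pump in the crude aldehydes over two hours to reach about 5 mM, and stir overnight at room temperature.

Heat the isolated lactams in 9:1 TFA/thioanisole at 50 °C for four hours to remove Dmb and Cbz. Avoid aqueous TFA with triisopropylsilane, which can leave a stubborn N-benzyl impurity.

Answer 3. Mass spectrometry distinguishes monomer from dimer, and a vinyl coupling of about 15 Hz confirms the E-alkene. Lingering aldehyde suggests crowding and calls for another look at the Dmb position. Direct evidence on placement is sparse, and the steric account is unproven. For a different ring, begin with an amide far from the electrophile, and run small vials of the alternative placement and the unsubstituted precursor alongside it.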